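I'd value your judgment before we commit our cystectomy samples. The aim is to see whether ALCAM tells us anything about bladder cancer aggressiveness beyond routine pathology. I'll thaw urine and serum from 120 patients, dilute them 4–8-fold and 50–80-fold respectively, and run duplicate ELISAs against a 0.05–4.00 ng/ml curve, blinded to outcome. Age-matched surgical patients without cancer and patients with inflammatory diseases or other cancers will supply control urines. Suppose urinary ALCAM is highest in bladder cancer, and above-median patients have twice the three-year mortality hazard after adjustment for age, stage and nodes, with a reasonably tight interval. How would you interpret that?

Sandwich ELISAs are generally worked out on serum or culture medium, where pH and salt are steady and concentration doesn't swing with the last drink. Urine from a bleeding bladder lacks that consistency and can also contain serum, so I'd first ask whether you could simply be measuring hematuria.

Your dilutions suggest that serum holds roughly ten times as much ALCAM as urine. Since blood is about half plasma, urine containing 1% blood would gain only around 5% of a typical reading, and that sample would already be plainly red. Supplying half the signal would take something like 10% blood. Bleeding could distort a few grossly bloody or very low samples, but it is unlikely to move enough patients across the median to create a doubled hazard. Your paired sera and a urine hemoglobin measurement would let you size the contribution in any suspect sample.

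Variable pH, salt and urea should be largely tamed by a 4–8-fold dilution in assay buffer, which you can confirm with spike recovery and dilution linearity on a few urines. Differences in hydration remain and can be severalfold, but they would mostly blur an association. To create one, urine concentration would have to track mortality strongly after adjustment for age, stage and nodes. That seems unlikely, and urinary creatinine offers an easy check.

I'd therefore take the result as evidence that urinary ALCAM carries prognostic information beyond age, stage and nodal status. Among patients alike in those respects, those above the median die at about twice the rate over three years. The controls support a bladder tumor contribution over a general response to inflammation or cancer. That fits more aggressive disease, although recurrence or cancer-specific mortality would make the link more directly, and it doesn't show that ALCAM drives progression. I would commit the samples.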